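A Western blot is meant to show which band in a ladder of separated proteins is the one you want. Buying a second antibody seems a sensible safeguard, yet both may favour the same wrong band, probably because they recognise overlapping regions. Removing the real protein and seeing which band fades is more telling.

Drug experiments have a similar trap. Two compounds that block the enzyme calcineurin can both suggest that a fungus hardly needs it, until gene deletion shows otherwise. Perhaps the cell pumps both out. In either setting, the decisive test is one that escapes the suspected common weakness. Consider a choice from developmental biology.

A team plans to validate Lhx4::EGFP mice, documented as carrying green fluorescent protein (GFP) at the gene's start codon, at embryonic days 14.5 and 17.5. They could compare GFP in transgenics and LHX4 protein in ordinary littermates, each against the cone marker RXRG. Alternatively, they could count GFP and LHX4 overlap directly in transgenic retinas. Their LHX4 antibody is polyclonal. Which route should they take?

The direct route puts the thing being tested within reach of the reagent that judges it. Wherever that happens, agreement can be automatic. Here GFP carries a short piece of LHX4, which a polyclonal can bind, so the two colours become as dependent as the two drugs. Misplaced GFP would pass as correct. Staining ordinary littermates resembles the deletion experiment, because it removes the source of confusion.

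The team should take the first route, since a documented insertion can conceal a fusion that makes co-staining circular. Cytoplasmic LHX4 staining is the warning sign, and sequencing the junction reveals the retained piece. At each age, they should calculate the fraction of labelled cells with RXRG, and the fraction of RXRG cells labelled. Both should match between groups and follow any change with age, which would support agreement between populations, though not cell by cell.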